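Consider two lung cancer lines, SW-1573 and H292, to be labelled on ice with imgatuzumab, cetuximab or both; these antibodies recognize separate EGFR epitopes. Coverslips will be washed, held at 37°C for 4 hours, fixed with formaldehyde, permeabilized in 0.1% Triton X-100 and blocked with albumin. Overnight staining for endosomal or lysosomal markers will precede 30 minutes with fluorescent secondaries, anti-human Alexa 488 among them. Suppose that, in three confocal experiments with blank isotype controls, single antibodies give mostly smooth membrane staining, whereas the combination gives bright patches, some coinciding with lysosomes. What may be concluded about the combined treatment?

Let's list what differs between the combination and the single antibodies, apart from where the receptor goes. With two epitopes occupied, each EGFR can carry up to twice as much human IgG, so our Alexa 488 signal per receptor is not matched. Could that lift previously faint vesicles into view? It could add a few, but it would brighten the membrane by the same factor. Turning a smooth outline into patches requires a change in local concentration, so doubled labelling can inflate brightness without explaining the pattern.

Next, could the staining itself make the patches? A bivalent secondary can cross-link antibody-coated receptors, and doubly coated ones would be better targets, which our blank isotype controls would not reveal. But we add it only after formaldehyde fixation and permeabilization. Any residual mobility would have to gather fixed receptors into large patches within 30 minutes, which is unlikely after adequate fixation, and it could not carry them into lysosomes. The two primaries, by contrast, have had four hours on living cells to link receptors into lattices.

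Finally, we should ask whether overlap means the same thing in both samples. Confocal depth resolution is roughly 0.5 to 1 µm, so a surface patch on a thin cell edge can overlie a lysosome by chance, and a patchy sample offers more such chances. That could explain occasional coincidences, but is a poor explanation for matching puncta within the thicker cytoplasm, which we can check in z-stacks.

We may conclude that the combination redistributes antibody-bound EGFR into clusters, with some apparently internalized and delivered to lysosomes, while either antibody alone remains mostly at the membrane at four hours. This fits cross-linking through the separate epitopes. The conclusion is qualitative, since some patches may still be on the surface, and an uptake rate or actual EGFR degradation would need its own measurement.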